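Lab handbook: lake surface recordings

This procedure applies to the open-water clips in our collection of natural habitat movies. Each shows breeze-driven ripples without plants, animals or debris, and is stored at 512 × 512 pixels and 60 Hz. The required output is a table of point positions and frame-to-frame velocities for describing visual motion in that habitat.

1. Enlarge the Kanade-Lucas-Tomasi window to 129 × 129. Resist shrinking it for finer detail, because even default-sized patches can jump, apparently onto neighboring ripples.
2. Select one pyramid level, because coarser levels put faraway false matches in range.
3. Permit 8 pixels of forward-backward error, because a quarter-pixel limit can throw out most tracks on deforming water.
4. Preview tracks on a short clip before exporting velocities, because these settings derive from limited, qualitative experience. Adopt a narrower window only if false jumps remain just as uncommon.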